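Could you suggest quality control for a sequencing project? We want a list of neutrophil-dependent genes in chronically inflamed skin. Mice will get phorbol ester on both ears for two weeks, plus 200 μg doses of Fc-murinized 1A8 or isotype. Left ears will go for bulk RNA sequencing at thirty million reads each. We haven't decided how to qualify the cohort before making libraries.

Your list will assign every difference in a mixed tissue to the one cell type you meant to remove. Yet taking a population out of an animal can leave more of another behind, and a pooled measurement cannot tell you which change it is reporting.

In your ears, an excess of monocytes could replace shared myeloid transcripts, making real neutrophil-dependent genes drop off the list. Transcripts peculiar to monocytes could rise and be mistaken for genes that neutrophils normally suppress.

Murinized 1A8 can cause just such an excess, in both blood and inflamed skin, even when neutrophil removal is complete. Its cause and typical size are unknown, so measure it in your cohort, and treat an increase as seriously as a loss.

Digest the right ears and use counting beads to obtain neutrophils and Ly6C-high monocytes per ear. Count blood neutrophils and CD115-positive monocytes at baseline, 24 hours after each injection and before the next. Don't rely on Ly6G staining, which the treatment obscures, or on percentages, which rise automatically when neutrophils go.

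If monocytes are elevated relative to isotype, freeze the RNA and run another cohort with rat 1A8 and its own control. Expect shallower depletion. Once you have verified substantial neutrophil loss with unchanged monocytes, sequence both cohorts and build your list from the genes on which they agree.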